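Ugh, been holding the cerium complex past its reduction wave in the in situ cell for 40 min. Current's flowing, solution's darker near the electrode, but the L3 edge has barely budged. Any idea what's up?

My bet is that the beam is mostly seeing unreduced solution. Darkening only near the electrode suggests a thin product layer, and diffusion alone covers just a millimetre or two in 40 minutes.

Check the charge first. Full conversion takes 96.5 mC per micromole, so 1 mL of 10 mM solution needs about 1 C, or 400 µA for your whole 40 minutes. Then narrow the beam and take a quick scan in the dark region, as close to the electrode as you can.

- If the charge is low or the edge moves near the electrode, it's transport. Stir or flow the solution, cut the volume, or shoot through a porous carbon electrode. Rerun a voltammogram too, since reference drift or resistance may leave you short of the wave, and hold 100 to 200 mV beyond it.
- If you've passed well over one equivalent and the current isn't decaying, something is recycling the product or consuming the charge. Purge and reseal against oxygen, put the counter electrode behind a frit, and back off if you're near solvent breakdown.
- If the charge is right and even the dark region barely shifts, the 4f count may not be changing. Starting from Ce(III), reduction into 5d or a ligand orbital may move the edge by 1 eV or less. Use foil-aligned difference spectra and confirm by UV-visible spectroscopy.

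If you're starting from Ce(IV), look at your very first scan. You should see its double peak, which gives way to a single strong Ce(III) line near 5726 eV, although covalent complexes can show a modest edge shift. If it already looked trivalent, the beam may have reduced it, so attenuate and try fresh solution at open circuit.

If beamtime is running short, reduce an aliquot chemically and measure it sealed or frozen. That shows you what full conversion looks like before you rebuild the cell.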